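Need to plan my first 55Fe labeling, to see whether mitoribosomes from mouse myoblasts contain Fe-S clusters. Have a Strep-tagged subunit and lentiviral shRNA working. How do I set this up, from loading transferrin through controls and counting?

I'd label cells with 55Fe-transferrin, purify mitoribosomes through the Strep tag, and test whether depleting the cluster-ligating subunits removes the signal. Avoid relying on ISCU or NFS1 knockdown, which loads mitochondria with iron that can come down with the resin and raise counts even when clusters are lost. This varies between labs, so check lysate and control resin counts under knockdown if you want to use it. Pilot tagged against untagged cells first, since the signal will be small.

- Load the transferrin in your approved isotope area. Mix 55FeCl3 in dilute HCl with at least a fourfold excess of nitrilotriacetate, then add two irons per apotransferrin in HEPES-buffered saline, pH 7.4, with 10 to 20 mM fresh bicarbonate. Include carrier iron in the calculation. Leave for an hour at room temperature, desalt and filter sterilize.
- Start with two or three 15 cm dishes per sample and about 1 µCi/ml for 48 to 72 hours. Keep the myoblasts subconfluent so they don't differentiate. Serum iron dilutes the label, so use the least serum that maintains growth.
- Include untagged cells (or better, an unrelated Strep-tagged mitochondrial protein), scrambled shRNA and a combined knockdown covering every cluster, such as mS25, bS18m and mL66, ideally with two hairpin sets. Your bait should not ligate a cluster. Start labeling about three days after transduction, and confirm depletion by blot.
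- Wash the cells well, isolate mitochondria and lyse equal protein in 20 mM HEPES, 100 mM KCl, 20 mM MgCl2 and 1% dodecyl maltoside with RNase inhibitor and protease inhibitors. Use cold, degassed buffers without EDTA, which dissociates ribosomes.
- Add avidin to block biotinylated mitochondrial proteins, bind to Strep-Tactin for an hour, wash four or five times with 0.05% detergent, and elute with 5 mM desthiobiotin, or 50 mM biotin for XT resin.
- Save 10% for blotting and count the rest in scintillant for ten minutes, using a 55Fe or tritium window. Count inputs and a buffer blank too. Only compare conditions with similar lysate 55Fe per milligram.

Aim for about threefold or more over background across three independent experiments. Blot for bait and both ribosomal subunits, since depletion can disrupt assembly. Counts per input protein falling toward background support specific iron binding, though establishing cluster type takes spectroscopy or a structure. If ferritin or respiratory complexes contaminate the eluate, run a 10 to 30% sucrose gradient and check that the iron follows the ribosomes.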